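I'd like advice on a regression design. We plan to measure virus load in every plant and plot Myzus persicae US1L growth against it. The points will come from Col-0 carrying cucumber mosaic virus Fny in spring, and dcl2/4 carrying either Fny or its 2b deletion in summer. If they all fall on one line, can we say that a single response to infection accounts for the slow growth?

Aphids can grow equally slowly at equal virus loads for different reasons, so one line would not establish one response. Intact virus in Col-0 deters feeding, as does the deletion in dcl2/4. Aphids facing intact virus in dcl2/4 keep feeding and do not recover afterward, which suggests a toxic effect.

Merge your seasons into one batch containing mock, intact and deletion plants of both genotypes, and keep the individual titers. For each treatment, weigh 24 or more day-old nymphs, reweigh after five days, and divide the change in natural log weight by five. Then shift them all onto healthy Col-0 and compare their growth with that of shifted mocks from the same genotype.

Also wire about 15 adults per treatment for 12-hour electrical penetration graphs. Compare phloem ingestion time with mocks, both in total and in each six-hour half. Use feeding and recovery to decide which treatments resemble intact virus in Col-0, and fit those that differ separately.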